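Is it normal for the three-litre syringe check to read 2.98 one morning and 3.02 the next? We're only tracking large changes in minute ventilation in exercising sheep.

Yes, that's normal. Both readings are within 0.7% of three litres, comfortably inside the usual 3% tolerance of 2.91 to 3.09 litres. Small differences in temperature and stroke technique easily account for that, and it is negligible beside the changes in ventilation you're tracking.

Carry on with the daily check and log the result. Include slow, medium and fast strokes so that you cover exercise flows, and store the syringe beside the equipment so that they're at the same temperature. If readings ever drift steadily or fall outside tolerance, re-zero and look for a leak or moisture in the flow head before recalibrating.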